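A biochemist naturally assumes that if capturing protein A brings down protein B, capturing B will bring down A. In membrane complexes it often doesn't, possibly because the tag used as a handle is hidden. Insisting on both results discards real subunits. Any test that requires flawless evidence loses the true cases whose evidence is flawed.

**Exercise**

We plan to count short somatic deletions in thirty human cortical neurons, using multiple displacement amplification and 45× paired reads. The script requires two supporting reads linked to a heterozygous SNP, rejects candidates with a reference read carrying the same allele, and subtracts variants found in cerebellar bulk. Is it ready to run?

**Solution**

One reference read, like one failed capture, overrules everything else. Mismapping and mis-clipping often produce such a read at real deletions, so about 30% will vanish and the burden will be too low. Unlike failed captures, though, repeated reference reads are informative, so relax the rule only slightly.

Reject a candidate if its haplotype has two or more non-supporting reads, or the other haplotype has any supporting read. Next, for each cell, divide candidates at each support count by positions with that phaseable depth. Fit a constant plus an exponentially decaying error term, and keep calls from the lowest threshold at which estimated errors are below 10%.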